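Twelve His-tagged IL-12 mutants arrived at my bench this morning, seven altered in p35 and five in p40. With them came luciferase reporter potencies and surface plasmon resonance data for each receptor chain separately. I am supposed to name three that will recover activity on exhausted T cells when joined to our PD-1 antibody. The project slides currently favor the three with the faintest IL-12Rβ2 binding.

I should stain cells carrying both receptor chains and choose mutants that barely bind them but still signal at high doses. The slide favorites could be holding on perfectly well through p40 and IL-12Rβ1. If so, they already have a tether, and I'd expect our antibody to leave them about as weak as before.

I'll run all twelve beside wild type, from 10 pM to 1 µM, and check that wild type plateaus. Anti-His flow staining will do, with receptor-negative cells for subtraction and activated T cells for confirmation. The PD-1 arm stays off for now because it would mask the differences. My bet is on the p40 group, and the sensor data will only help me locate each defect.

I shouldn't oversell this, since few designs support it and the capture explanation is unproven. For my three picks, I'll make PD-1 and irrelevant-antibody fusions and calculate control EC50 over targeted EC50. I want a large ratio that collapses when PD-1 is absent or blocked.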